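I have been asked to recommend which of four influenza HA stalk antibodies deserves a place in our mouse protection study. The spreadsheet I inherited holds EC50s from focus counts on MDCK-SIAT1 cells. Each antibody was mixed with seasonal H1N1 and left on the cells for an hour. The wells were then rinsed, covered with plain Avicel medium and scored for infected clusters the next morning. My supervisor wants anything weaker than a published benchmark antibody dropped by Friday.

I cannot shortlist from these values yet. The antibodies were gone while the clusters grew, and much of a stalk antibody's potency can come from limiting that spread. Rinsing it away can inflate an EC50 roughly tenfold, so I might discard a good candidate. I cannot just divide by ten, because the penalty may differ among the four.

I will rerun them beside the benchmark, keeping the preincubation and also putting each antibody in the overlay at its full final concentration. I need eight threefold dilutions in triplicate. After 16 to 20 hours, I will stain for nucleoprotein and count only clusters of five or more cells. Fitting 100 × (1 − treated foci / untreated foci) against log concentration gives the EC50s for my recommendation.

Evidence for this timing effect is narrow, so I will include rinsed wells, extending to about 100 times the expected EC50, to see whether it applies here. Before using the published benchmark value, I also need to look up its antibody timing and focus definition.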